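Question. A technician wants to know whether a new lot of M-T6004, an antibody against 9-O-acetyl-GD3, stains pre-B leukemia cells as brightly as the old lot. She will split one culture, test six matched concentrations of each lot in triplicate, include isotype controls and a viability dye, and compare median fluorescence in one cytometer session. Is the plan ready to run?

Model answer. The reagent recognizes a small feature, and such features can persist where they are assumed lost, much as membrane-anchored fluorescent proteins still shine in heat-killed worms. Indeed, this nominally anti-lipid antibody detects proteins, nucleolin among them, even after denaturing electrophoresis, probably through similar sugars. Some of her fluorescence may well come from protein.

That causes an error only when brightness is translated into an amount of ganglioside. She is asking whether two lots of one clone stain the same cells equally. Both lots meet the same mixture of lipids and proteins, and the answer does not depend on how the signal divides between them. The plan is ready. She should run it as written and accept the new lot if the titration curves agree within her usual tolerance.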